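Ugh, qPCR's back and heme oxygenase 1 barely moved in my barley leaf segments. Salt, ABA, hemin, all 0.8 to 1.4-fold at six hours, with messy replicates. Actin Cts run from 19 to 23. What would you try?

I'd fix the normalization first. With equal RNA input, four cycles of actin is roughly a 16-fold spread, enough to bury a modest induction, so you can't call this negative yet.

1. Plot raw actin and HO1 Cts by treatment. If they wander together, suspect RNA input, quality or reverse transcription. If actin alone follows treatment, it is a poor reference. Technical replicates more than about 0.3 cycles apart point to pipetting or evaporation.
2. Rerun a few good and bad cDNAs at 1:5 and 1:25. They should differ by 2.3 cycles, and a smaller gap suggests inhibitors. Include no-RT controls and check melt curves.
3. Check the RNA on a gel, treat with DNase, clean it up and remake all the cDNA together from 500 ng each. Test GAPDH, EF1 alpha and ADP-ribosylation factor, and normalize to the steadiest two.
4. Add an ABA-responsive gene such as HVA1. If that is flat too, suspect delivery, and vacuum infiltrate next time.
5. If you repeat the treatments, rest the segments on buffer overnight, since cutting may raise HO1 in the mocks. Use the same leaf region, pool five seedlings for each of four replicates, and sample at 0, 2, 6 and 24 hours with matched mocks.

Your existing RNA may well rescue this experiment. If HVA1 responds and HO1 stays flat against stable references, try roots of intact seedlings, or accept that it isn't induced under these conditions.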